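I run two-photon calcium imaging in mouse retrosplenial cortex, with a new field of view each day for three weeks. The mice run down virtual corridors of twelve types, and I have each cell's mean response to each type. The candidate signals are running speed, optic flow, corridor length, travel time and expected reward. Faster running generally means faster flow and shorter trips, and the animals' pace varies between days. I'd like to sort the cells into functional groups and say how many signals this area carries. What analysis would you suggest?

Match clusters to signals, but treat the winning count as conservative. Speed, flow and travel time predict similar profiles, and daily changes in pace smear them together. Just as with electrode recordings, distinct groups can merge, so adding a real signal may lower the score.

Pool days with similar pace. Centre and unit-normalise responses and candidates, adding mirrored responses if either sign is plausible. Run spherical k-means over several cluster counts, and confirm that clustering exceeds that in category-free simulations. For each candidate subset, label cells by their nearest signed signal using cosine similarity.

Compare clusters U with labels V using adjusted mutual information: AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). Here MI is mutual information, E[MI] is its chance level and H is entropy. Report the best subset at every size.

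Then decide the size by regression, adding signals while each explains at least another 5% of responses. The shortfall for imaging is uncertain, so simulate known signals with your correlations, noise and daily variation, and count how many AMI recovers.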